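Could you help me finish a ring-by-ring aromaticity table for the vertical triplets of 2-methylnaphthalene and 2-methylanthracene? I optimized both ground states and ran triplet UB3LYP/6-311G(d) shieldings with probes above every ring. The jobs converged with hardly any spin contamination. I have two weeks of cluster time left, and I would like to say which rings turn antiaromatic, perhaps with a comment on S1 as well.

A table made directly from those jobs could list the outer anthracene rings as antiaromatic when they are essentially nonaromatic. UB3LYP inflates T1 NICS(1)zz in small acenes by some 10–30 ppm relative to full π-space CASSCF, which captures nondynamic correlation. Low spin contamination doesn't remove that risk. Here is how I would use your two weeks.

1. Give most of the time to state-optimized CASSCF-GIAO in Dalton, retaining your geometries and basis. Make the whole valence π system active, which means ten electrons in ten orbitals for the smaller compound and fourteen in fourteen for the larger.

2. Inspect the symmetry and dominant configurations of each solution, because CASSCF can return states out of order.

3. At 1 Å above each ring center, evaluate NICS(1)zz = −σzz, with z normal to the ring. Keep only the orbital contribution so that you can compare with the ground state.

4. Enter clearly negative rings as aromatic, clearly positive ones as antiaromatic, and those within a few ppm of zero as nonaromatic. Ground-state benzene, at about −27 ppm, sets the scale.

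5. If the larger job won't fit, run UHF-GIAO with exactly your UB3LYP geometry and basis. Its error usually has the opposite sign. Keep shared labels, and where modest values fall on either side of zero, print both under "probably nonaromatic". The CASSCF answer need not lie between them.

6. Check that isotropic NICS(0) and NICS(1) are also small for your nonaromatic rings. Disregard NICS(0)zz, which can stay strongly positive there. If doubt remains, map the isotropic shielding, where strong antiaromaticity appears as a deshielded interior with weakened bond shielding displaced outward.

Expect the strongly positive rings to keep their labels. The bias is known from the parent acenes, so check its size in yours, remembering that CASSCF lacks dynamic correlation. Leave S1 out unless you calculate it separately, since ¹La is magnetically aromatic in the parents and ¹Lb strongly antiaromatic.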